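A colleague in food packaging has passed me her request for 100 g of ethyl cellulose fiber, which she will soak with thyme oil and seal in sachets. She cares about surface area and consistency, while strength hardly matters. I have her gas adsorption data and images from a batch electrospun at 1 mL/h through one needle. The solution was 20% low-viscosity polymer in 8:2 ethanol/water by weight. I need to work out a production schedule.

At her setting I would be spinning for about five hundred hours, so feed rate is the thing to settle. Raising it until trouble starts would strand me below 10 mL/h. This solution passes through an unstable range and then jets steadily at 100–150 mL/h, with the cone tucked inside an ordinary needle.

I need not assume a soggy deposit, since the polymer may precipitate as ethanol escapes in flight. The product should be porous microfibers with no beads, greater uniformity than hers, and around three times the surface area. A weaker mat is acceptable in a sachet.

Tomorrow I will check the pump against the back pressure and spin downward onto a grounded collector in the hood. I will take ten-minute samples at 1, 10, 30, 60, 100, and 150 mL/h, then vacuum-dry, weigh, and image them. The schedule will use the highest rate that reliably gives a steady jet and distinct, beadless fibers.

Support for this window is limited to one formulation and rig. If she later wants the oil in the spinning solution, I will screen again.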